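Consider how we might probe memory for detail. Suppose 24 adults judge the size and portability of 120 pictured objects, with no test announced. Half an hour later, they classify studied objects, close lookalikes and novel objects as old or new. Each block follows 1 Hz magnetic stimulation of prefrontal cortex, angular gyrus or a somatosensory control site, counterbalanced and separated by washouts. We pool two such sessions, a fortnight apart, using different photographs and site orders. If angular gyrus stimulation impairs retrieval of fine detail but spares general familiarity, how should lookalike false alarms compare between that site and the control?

We should see more lookalike false alarms after angular gyrus stimulation than after control stimulation. A lookalike feels familiar, and rejecting it requires retrieving the details that distinguish it from the original. With those details weakened and familiarity intact, it is more often called old, while responses to studied and novel objects should change little.

Might expecting the test in the second session upset this? Participants may study more carefully, but they do so before any stimulation, and every site is tested within each session in counterbalanced order. Better encoding would benefit all conditions, perhaps altering the size of the gap without creating or reversing it, so we keep our prediction.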